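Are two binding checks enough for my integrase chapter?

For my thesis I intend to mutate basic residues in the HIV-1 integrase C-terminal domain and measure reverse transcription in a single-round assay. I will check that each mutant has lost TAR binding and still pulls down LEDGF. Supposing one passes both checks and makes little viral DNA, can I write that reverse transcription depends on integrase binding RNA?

You need to test INI1 first. This host protein and TAR compete for integrase and depend on an overlapping part of that domain, possibly because INI1 imitates RNA phosphates. In the isolated domain, the familiar mutants K264A/K266A and R269A/K273A lose both to a similar degree. Your LEDGF check cannot exclude this, as W235E passes it while barely binding INI1.

Set up an INI1 pull-down with equal amounts of your full-length mutant, wild type, W235F and W235E. W235F should bind and W235E should fail. Do three replicates, and stay below saturation so that a partial loss shows. If the controls behave and your mutant is close to wild type, blot its virions to confirm that they package INI1.

A mutant that clears those tests while losing RNA binding would support your sentence, though you might not find one. If yours loses both and you have no separate evidence for RNA's role, show both binding results and write that the mutated region is needed for efficient reverse transcription.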